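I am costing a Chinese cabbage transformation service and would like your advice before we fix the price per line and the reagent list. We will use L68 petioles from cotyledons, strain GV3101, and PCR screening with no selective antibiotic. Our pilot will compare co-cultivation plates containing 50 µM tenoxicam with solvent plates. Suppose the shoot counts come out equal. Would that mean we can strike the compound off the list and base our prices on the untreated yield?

The usual approach is to test a protective additive while the bacteria are present, but that misses the stage at which tenoxicam works. Equal counts are what you should expect, and dosing during shoot induction would be no better. In L68 with GV3101, it is germinating the donor seedlings on the compound that raises total shoots, by about 40%. Your pilot could therefore lead you to price an unnecessarily poor protocol.

Sow on 50 µM tenoxicam or solvent, cut explants at 4–5 days, and use tenoxicam-free media thereafter. Inoculate both groups identically. With 4 mg/L 6-BA, supply 0.5 mg/L NAA during co-cultivation and induction, which suits inoculated L68 better than the customary 0.2 mg/L. Budget for recovering only some of the lost shoots.

At 25–30 days of induction, count shoots and trace every PCR-positive one to its explant. Customers buy independent lines, and with roughly one shoot in fifty transgenic, total shoots can mislead. Divide each arm's cost by its independent transgenic shoots, and list tenoxicam if it outyields solvent on that count.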